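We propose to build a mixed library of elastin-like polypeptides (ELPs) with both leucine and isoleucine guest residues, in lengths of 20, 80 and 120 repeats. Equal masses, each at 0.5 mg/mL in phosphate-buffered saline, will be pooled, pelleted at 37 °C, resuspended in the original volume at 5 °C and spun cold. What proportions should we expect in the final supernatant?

I would not assume equal thirds. The mixture passes through a separation that its members may survive unequally, and that shifts composition toward those most easily recovered. Wound fluid filtered in urea alone looks poorer in peptides than it is, probably because some remain bound to what the filter retains. Your cold pellet could similarly withhold one chain length, leaving a skewed library under an equal-parts label.

Which length is at risk comes from experience with leucine ELPs. Chains of about 20 repeats can stay aggregated far below their assembly temperature, especially above 0.4 mg/mL, while much longer ones redissolve. I therefore suspect that your shortest will be depleted, but labs' findings differ, and your mixture needs its own check. Minimize time above the transition, resuspend in at least twice the volume, and bath sonicate on ice, initially for 30 minutes, before spinning cold. Run matched shares of input, pellet and supernatant on a gel, and confirm that the supernatant preserves the input's band ratios.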